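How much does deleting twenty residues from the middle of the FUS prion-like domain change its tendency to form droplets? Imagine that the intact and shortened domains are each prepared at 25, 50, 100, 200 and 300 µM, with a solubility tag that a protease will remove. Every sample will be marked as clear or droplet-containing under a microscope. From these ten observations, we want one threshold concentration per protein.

Start with what produces a positive observation. The concentration c must exceed the threshold c*, and the elapsed time t must exceed the lag L(c) before droplets become visible. A clear sample therefore has two readings: either c is too low, or t is too short.

For this domain, the second is a real concern. At 20°C it can remain clear for about 10 hours after cleavage and form droplets at around 12. The lowest positive concentration at one hour can thus lie well above c*. Light scattering cannot separate the two readings, since newly cleaved domain runs as a monomer even when loaded at concentrations that later condense.

It follows that t must be long. The deletion could change L as well as c*, so t must also be equal for both proteins and stated with the result. Finally, c must stay fixed during the wait, which requires sealing. These conditions give the procedure.

1. Concentrate both proteins, still tagged, in 50 mM Tris-HCl pH 7.8, 100 mM NaCl, 1 mM DTT and 1 mM EDTA.
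2. Prepare the five concentrations of each.
3. Introduce 1 µM protease, then load and seal each chamber without delay.
4. Allow about 30 minutes and verify digestion in a parallel aliquot.
5. Incubate at 20°C and image at t = 12 hours, counted from protease addition.

The lag probably comes from slow nucleation, though oxidation, aging or water loss could instead be changing the sample. Should thresholds keep drifting, add a trace of preformed droplets to freshly cleaved protein at a concentration that later condenses, and follow it beside an unseeded control for two hours. Prompt growth only with seeds supports waiting longer, while no growth calls for checking cleavage, oxidation and evaporation.

Because condensation may be unfinished at imaging, the procedure yields apparent thresholds. Take the lowest positive concentration for each protein, and report the effect of the deletion as the shift between those two values at 12 hours.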